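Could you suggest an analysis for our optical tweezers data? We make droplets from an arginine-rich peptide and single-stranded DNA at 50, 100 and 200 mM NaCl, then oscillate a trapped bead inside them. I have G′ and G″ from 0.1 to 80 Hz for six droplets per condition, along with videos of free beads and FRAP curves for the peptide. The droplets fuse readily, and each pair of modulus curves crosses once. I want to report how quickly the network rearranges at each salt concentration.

Fit both moduli to two Maxwell components and report the slower relaxation time.

It is tempting to invert the crossing frequency, but condensates often have fast conformational motion as well as slow network reconfiguration. Once the fast mode's viscosity exceeds about a quarter of the slow mode's, that inverse lies nearer the fast time. By calculation, equally viscous modes at 20 and 400 ms give one clean crossing corresponding to about 22 ms. If salt shifts the balance between modes, even your ranking could be wrong.

1. Convert to rad/s with ω = 2πf.
2. Fit these expressions simultaneously, summing over i = 0 and 1:

   G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

   G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

   Share the viscosities ηᵢ and times τᵢ between curves, keep them nonnegative, and require τ₀ < τ₁. Use logarithmic residuals and several starting guesses.
3. Compare simpler models using residuals and an information criterion. If τ₀ is indistinguishable from zero, fix it there, leaving η₀ω in G″. Keep just one mode if that suffices.
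4. Bootstrap over droplets, since the standard error of τ₁ can approach 50%. Confirm that 1/τ₁ falls within your window of roughly 0.6 to 500 rad/s, and measure lower frequencies if τ₁ is poorly constrained.
5. Check that η₀ + η₁ matches low-frequency G″/ω and, approximately, the viscosity from your bead videos. Salt should shorten τ₁ in these electrostatic droplets. A FRAP mismatch alone does not invalidate the fit, because binding may limit peptide motion. Compare FRAP with bead tracking to see whether it reflects viscosity here.
6. Rank conditions by τ₁, leaving differences within uncertainty unresolved, and list τ₀ and η₀/η₁ alongside it.

In your write-up, note that the molecular meaning of each mode is inferred. Droplets that gel, age rapidly or show a broad spectrum may have no single reconfiguration time.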